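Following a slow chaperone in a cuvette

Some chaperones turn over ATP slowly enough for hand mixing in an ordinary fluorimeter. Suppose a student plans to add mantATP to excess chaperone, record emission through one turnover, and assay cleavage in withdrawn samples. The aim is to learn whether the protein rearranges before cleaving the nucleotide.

Counting phases is insufficient, because one label can miss what another shows. The evidence is limited and comes from helicases, so test the chaperone directly.

If cleavage occurs without a slow phase, measure mantADP's Kd and estimate product retention as [E]/([E] + Kd), using the final protein concentration. Product departure might hide a rise, or mant might be insensitive. Try another hydrolyzable analog whose diphosphate stays bound.

A phase matching the cleavage rate still needs placing. Assign it before cleavage only if it persists with identically labeled ATPγS while measured hydrolysis is negligible.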